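Recombinant FtsZ1-2 and FtsZ2-1, filament-forming chloroplast proteins from the moss Physcomitrella, aggregate at acidic or neutral pH and at higher salt when purified from E. coli. Lowering pH or raising potassium, the usual ways to encourage FtsZ assembly, therefore precipitates them. They do form GTP-dependent filaments at pH 10. Whether this sensitivity comes from the moss sequences or from the constructs and their preparation is unknown.

One workable production route is to remove the predicted targeting peptide (86 residues for FtsZ1-2, 42 for FtsZ2-1), add a cleavable N-terminal His₆-SUMO tag, and express by autoinduction at 22–25 °C.

Purify in 25–50 mM glycine pH 9.5–10.5, 50–150 mM KCl, 1 mM MgCl₂ and 5% glycerol. Do nickel capture and tag cleavage at pH 9.5, adding 0.5 mM GDP during cleavage. Glycerol and GDP stabilize the proteins. Sodium inhibits their activity, so adjust pH with KOH. For each protein's final buffer, try pH 9.5 with 150 mM KCl and pH 10.5 with 50 mM KCl, and keep whichever leaves more dissolved.

Assemble 7.5 µM tag-free protein in 37.5 mM glycine pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol at 25 °C with 2–5 mM GTP. Follow light scattering at 350 nm, expecting a lag with either protein alone. Aggregates also scatter, so confirm by negative-stain electron microscopy that filaments appear only with GTP. This recipe yields filaments of both proteins, but it isn't an established optimum, and rates at pH 10 may differ from those in chloroplasts.

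Conventional buffers remain right for E. coli and Bacillus subtilis FtsZ. Denaturing gels and imaging inside cells need no buffer change. However, both moss proteins can form insoluble inclusion bodies in E. coli, so fluorescent spots there don't prove assembly.

It isn't established whether the pH and salt sensitivity extends to the other Physcomitrella FtsZs, other truncations or fusions, related mosses, or chloroplast-like buffers near pH 8. Check these cases first, along with any planned dilution into neutral or saltier buffer. Exchange 7.5 µM aliquots into pH 7 and 8 (HEPES) and pH 9 and 10 (glycine). Use 100 or 300 mM KCl, keeping MgCl₂ and glycerol fixed. Include a pH 10 sample with 100 mM NaCl replacing KCl. Centrifuge without GTP and measure the protein still dissolved, then compare scattering after adding GTP or GDP.

If the protein stays soluble and assembles only with GTP at pH 7–8, work there. Omit sodium if it reduces assembly, and revisit the construct if every condition fails. If only the more alkaline samples succeed, use low salt and the lowest pH that works.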